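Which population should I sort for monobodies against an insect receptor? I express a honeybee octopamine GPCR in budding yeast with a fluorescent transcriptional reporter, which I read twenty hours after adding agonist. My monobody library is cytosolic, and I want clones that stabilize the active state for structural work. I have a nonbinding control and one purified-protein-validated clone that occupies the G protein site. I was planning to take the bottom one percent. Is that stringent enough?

Settle which end to collect before worrying about stringency. Knowing where a clone binds does not tell you whether its cells will be dim.

Foreign receptors often traffic badly in yeast, and a stabilizing partner present during synthesis may deliver more to the surface. As long as the reporter is not saturated, you can estimate:

Fold change in output ≈ fold change in surface receptor × fraction of signaling left per receptor.

When competition wins, the response falls. When delivery wins, the agonist response can double or even rise over tenfold while baseline stays put. In that case your bottom one percent would miss the clones you want.

1. Put your validated clone and nonbinder into the library vector and run agonist titrations. Work out the background-subtracted clone-to-control ratio with no agonist and with maximal agonist.
2. Let that decide the sort. A maximal ratio clearly below one supports a dim gate. A ratio clearly above one calls for the bright tail with agonist. Cut where your benchmark is most enriched over control, then widen enough to catch twofold enhancers. If the result is unclear, bank both tails separately.
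3. For bright cells, add an agonist-free round and keep only those at control baseline. This removes constitutive activators.
4. Retransform, and call an enhancer only if basal output is unchanged and maximal output is reproducibly higher. Start at twofold and adjust for your noise.
5. Test delivery by tagging the receptor's outer end with a small luciferase fragment and anchoring the complement in the periplasm. Surface signal should rise in step with signaling, and your nonbinder should leave it alone.
6. Verify specificity on an unrelated GPCR and active-state preference through an agonist-affinity shift.

The precedent is only a few related nanobodies at one receptor, with a correlative mechanism and no library validation. For monobodies, trust your own step 1.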